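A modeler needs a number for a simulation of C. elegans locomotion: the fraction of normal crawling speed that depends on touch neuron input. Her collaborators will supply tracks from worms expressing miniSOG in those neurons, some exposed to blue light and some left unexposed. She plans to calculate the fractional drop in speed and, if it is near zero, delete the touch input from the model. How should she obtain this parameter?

Let W be healthy speed, D the speed of dark carriers, and L the speed after ablation. Assuming light alone does nothing, her estimate is (D − L)/D. The total loss from healthy speed, however, has two parts:

W − L = (W − D) + (D − L).

Her calculation sees only the second part, and equals the intended (W − L)/W when D = W. Yet worms with miniSOG in touch neurons can be slow in the dark, as seen in one strain, though not consistently between labs. If W − D is large, D − L could be zero even when the neurons matter greatly.

Substituting (W − L)/W does not rescue a slow line, because the dark deficit could come from the array or background instead of the neurons.

She must therefore measure W − D, using both transgene-free siblings and wild type for W. All should be undisturbed hermaphrodites on food, since the effect of touch loss shrinks off food. Illuminated noncarriers test the assumption about light. If dark carriers match both references and light alone is harmless, she should use (D − L)/D. If they are slower, she should retain the touch input and fit it from another line or acute silencing.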